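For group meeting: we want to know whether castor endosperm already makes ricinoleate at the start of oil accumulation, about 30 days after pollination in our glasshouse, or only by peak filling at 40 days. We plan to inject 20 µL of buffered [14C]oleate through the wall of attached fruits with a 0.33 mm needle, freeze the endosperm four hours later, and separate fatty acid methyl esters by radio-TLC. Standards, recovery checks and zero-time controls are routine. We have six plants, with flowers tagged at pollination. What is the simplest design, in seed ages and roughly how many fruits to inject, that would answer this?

We are asking whether synthesis has begun by day 30, so two ages should be enough, with day 40 showing that the method works. Intermediate ages would date the onset, which we haven't asked for. Puncturing a fruit might upset its later development, but we harvest after four hours, too soon for abortion or altered filling to matter and probably too soon for wounding to start a seed-specific hydroxylase programme. Separation is also undemanding, because the hydroxyl group holds methyl ricinoleate well behind methyl oleate on silica.

Delivery deserves more thought. A castor capsule holds three seeds, and a needle through its wall need not end in endosperm. At 30 days the endosperm may still be expanding into the nucellus, while by 40 the seed coat may resist so fine a needle. Expressing ricinoleate as a share of the label recovered from dissected endosperm handles uneven dosing, but we still have to hit the tissue.

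Even there, free oleate must be activated to its CoA ester and enter phosphatidylcholine before the hydroxylase can use it, all in competition with the seed's own oleate. A labelled ricinoleate band would therefore be convincing, whereas a blank at 30 days could mean that our tracer never reached the enzyme. Success at 40 days would not exclude that, and neither would good extraction recovery. Fortunately, ricinoleate accumulates where it is made, so any unlabelled ricinoleate in young endosperm would show that production has started, however the injection went.

We'll inject twelve fruits, one at each age on each of the six plants, plus the routine controls. Beforehand we'll establish needle depth with dye in a spare fruit of each age, and afterwards we'll stain the scanned plates for unlabelled methyl ricinoleate in the same extracts. Either band at 30 days means an early start, while absence of both, with clear bands at 40, supports a later one. We can be reasonably sure of that distinction, without treating the labelling percentages as rates.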